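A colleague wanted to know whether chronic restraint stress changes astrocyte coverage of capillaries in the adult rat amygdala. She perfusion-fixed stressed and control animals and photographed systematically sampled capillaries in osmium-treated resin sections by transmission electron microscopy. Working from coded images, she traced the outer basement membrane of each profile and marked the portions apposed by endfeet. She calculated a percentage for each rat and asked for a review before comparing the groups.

Using basement membrane as the reference deserves a second look when rat vessels are located by collagen IV immunostaining. In perfusion-fixed adult brain, that stain often fades along segments rich in GFAP. The best-covered vessels then escape measurement, and an independent vessel label is needed to bring them back.

Her images, however, are electron micrographs. She recognized capillaries by their lumen and endothelium, and saw the basement membrane directly through heavy-metal contrast. No antibody decided which profiles entered the sample, so a thickly wrapped capillary was as eligible as a bare one. Adding a vascular cast would solve no problem here.

She should proceed with her calculation. For each rat, she sums the basement membrane length apposed by endfeet, divides by the total outer basement membrane length traced, and multiplies by 100. The same definition of apposition should apply throughout, and animals should be the units in the group comparison. Her sampling and blinding are appropriate, and the result can be reported as endfoot coverage of amygdala capillaries.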